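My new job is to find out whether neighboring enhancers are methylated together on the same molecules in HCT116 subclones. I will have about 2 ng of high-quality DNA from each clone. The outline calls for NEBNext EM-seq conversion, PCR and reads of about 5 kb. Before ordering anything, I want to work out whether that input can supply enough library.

A quick run with the default settings could persuade me that 2 ng is too little, when part of the shortfall would come from denaturation. For long fragments at this input, 20% formamide at 85 °C yields less than about 67% at 80 °C. Extra PCR cycles would only recopy whatever templates I had left.

So I need to rewrite the step after TET2 oxidation. I will take the DNA off the cleanup beads in 6.6 µL of elution buffer, mix in 13.4 µL of formamide, give it 10 minutes at 80 °C and move it directly to ice.

Do I have to remove the formamide? No, because making the deamination up to 100 µL lowers it to about 13%. APOBEC is active there, and the methylation calls match short-read EM-seq well.

I can also hope for fewer duplicates, though that improvement is less securely tied to denaturation than the yield is. More library is reason enough, and these volumes are going on my bench sheet for every clone.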